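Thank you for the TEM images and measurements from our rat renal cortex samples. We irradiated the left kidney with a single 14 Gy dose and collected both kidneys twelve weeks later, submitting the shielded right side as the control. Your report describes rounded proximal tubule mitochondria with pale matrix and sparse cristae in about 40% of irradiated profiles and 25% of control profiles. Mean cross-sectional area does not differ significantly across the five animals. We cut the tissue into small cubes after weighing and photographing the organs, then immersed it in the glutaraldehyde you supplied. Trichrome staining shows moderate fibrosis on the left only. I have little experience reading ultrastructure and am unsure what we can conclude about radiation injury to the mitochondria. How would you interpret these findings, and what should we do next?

These images neither establish nor exclude mitochondrial radiation injury, although the fibrosis supports damage to the left kidney. Proximal tubule mitochondria swell within minutes of losing blood flow, so abnormalities in 25% of control profiles most likely reflect delayed immersion fixation. The excess on the left could be real.

1. Check which kidney was fixed first, since unequal delays could explain the difference.
2. Have the best-fixed block edges rescored blind, comparing sides within each rat (five pairs). Swelling that worsens toward the center suggests artifact, whereas changes concentrated in atrophic tubules with thickened basement membranes favor injury.
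3. Next time, perfusion-fix, or immediately cut 1 mm pieces under fixative before photographing. Include sham rats, because the shielded kidney compensates, and reserve unfixed cortex for respiration or enzyme assays.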